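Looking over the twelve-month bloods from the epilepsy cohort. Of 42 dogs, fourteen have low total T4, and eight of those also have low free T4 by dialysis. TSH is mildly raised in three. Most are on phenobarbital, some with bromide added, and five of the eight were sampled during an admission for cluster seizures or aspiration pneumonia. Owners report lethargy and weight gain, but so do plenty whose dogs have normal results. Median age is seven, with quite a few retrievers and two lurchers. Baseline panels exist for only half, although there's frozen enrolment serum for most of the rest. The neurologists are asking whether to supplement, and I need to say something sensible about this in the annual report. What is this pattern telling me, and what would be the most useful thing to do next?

This most likely reflects phenobarbital plus non-thyroidal illness, so I wouldn't supplement on these results. Phenobarbital lowers total and free T4, can mildly raise TSH, and itself causes lethargy and weight gain. Five of the eight were acutely ill, and lurchers often run low naturally. Illness alone can lower free T4 even by dialysis. How often varies widely between laboratories, so ask yours about sick euthyroid dogs with low total T4, though its figures may not apply on phenobarbital. Bromide is an unlikely contributor, though a true case or two is plausible among middle-aged retrievers.

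1. Repeat the panel at the same laboratory in the eight, plus any others with raised TSH, at least four to six weeks after illness or clusters. Add thyroglobulin antibodies, cholesterol and drug concentrations.
2. Run total T4, TSH and antibodies on the frozen enrolment serum, alongside twelve-month aliquots if available. Check who was already medicated at enrolment, since only a pretreatment sample separates drug effect from existing disease.
3. Refer dogs with persistently low free T4 and raised TSH, antibodies or coat changes for TSH stimulation testing or scintigraphy. Failing that, a monitored levothyroxine trial with agreed endpoints is reasonable. Don't withdraw phenobarbital just to test.

For the report, you could write: "Total T4 was low in 14 of 42 dogs. Eight also had low free T4, five of them sampled during acute illness. Findings are consistent with medication and illness effects, although hypothyroidism is not excluded in individuals. Supplementation is not recommended pending repeat testing."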